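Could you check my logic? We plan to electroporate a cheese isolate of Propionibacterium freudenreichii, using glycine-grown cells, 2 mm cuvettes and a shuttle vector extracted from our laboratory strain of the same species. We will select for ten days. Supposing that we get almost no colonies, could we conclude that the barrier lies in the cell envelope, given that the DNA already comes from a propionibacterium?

No, because you would be treating DNA from a relative as though the recipient had made it. Strains of one species can methylate and cut quite different sequences. Imported marks may then shield nothing, and can even lower survival, probably because some enzymes seek out methylated DNA.

Your laboratory strain writes the marks, but the cheese isolate decides what gets cut. Empty plates could mean that plasmid entered and was destroyed, and you might spend months weakening a wall that was never the obstacle.

In bifidobacteria, plasmid from another strain of the same species can do worse than unmethylated plasmid, so the default is dam⁻ dcm⁻ E. coli unless the donor derives from the recipient or has a verified matching pattern. For your organism this is only a suspicion. Test it by giving one batch of cells equal amounts of vector from your laboratory strain and from dam⁻ dcm⁻ E. coli, in triplicate, alongside a no-DNA control. Better yields with unmethylated DNA would implicate the donor. If both fail, restriction remains possible, since neither preparation is known to be protected.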